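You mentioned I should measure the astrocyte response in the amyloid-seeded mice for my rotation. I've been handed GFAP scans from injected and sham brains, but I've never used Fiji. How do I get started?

Start by measuring the percentage of tissue that's GFAP-positive. Assuming fluorescent scans:

1. Open them through Plugins > Bio-Formats > Bio-Formats Importer, splitting channels. Check pixel size under Image > Properties.
2. Outline your region with the polygon tool, ideally on DAPI, and press T to store it. Exclude folds and the needle track, which causes gliosis itself.
3. On GFAP, run Process > Subtract Background, starting around 50 pixels.
4. Under Image > Adjust > Threshold, find one cutoff that captures processes in several injected and sham images, then keep it fixed.
5. Tick Area and Area fraction in Analyze > Set Measurements, select your outline and press M.

Work on copies with coded filenames, and average three to five matched sections per mouse. For brown DAB staining, first extract the signal with Colour Deconvolution (H DAB).

Hippocampal GFAP can rise around plaques yet fall overall, though not consistently. If you see clusters, check by also measuring their coverage in each subregion with Analyze Particles, adjusting the minimum size from 1400 µm² to exclude lone astrocytes.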